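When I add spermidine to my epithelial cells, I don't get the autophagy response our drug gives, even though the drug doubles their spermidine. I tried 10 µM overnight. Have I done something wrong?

Probably not. My first guess is that 10 µM didn't raise cellular spermidine as much as the drug does, because cells regulate polyamine uptake and breakdown tightly. The quickest check is to measure spermidine in well-washed cells after vehicle, drug and supplement, alongside your autophagy readout.

These are the possibilities I'd consider, in order:

1. Too little got in. Try 10, 30 and 100 µM for about 4, 8 and 24 hours, looking for a dose that reproduces the doubling. Use a fresh or frozen single-use stock, and neutralize it if you have the free base.
2. Serum destroyed it. Bovine serum contains an amine oxidase that converts spermidine to toxic aldehydes and hydrogen peroxide, so sort this out before raising the dose. Add 1 mM aminoguanidine, with its own control, or use serum-free conditions if your cells tolerate them without switching on autophagy. Check viability too.
3. The assay missed the response. A single LC3-II measurement can look unchanged when turnover increases. Compare each condition with and without 100 nM bafilomycin A1 for the final 2 hours, keeping the drug as your positive control.
4. Spermidine isn't sufficient. If you match the cellular level and flux still doesn't rise, the increase may be a side effect of the drug, or only one of the things it needs. Measure putrescine, spermine and acetylated spermidine too, since the drug may be shifting the whole pathway.

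Whatever supplementation shows, the more informative experiment is to ask whether the drug needs spermidine. Pretreat with about 1 mM DFMO for 48 to 72 hours to block polyamine synthesis, confirm that the drug no longer raises spermidine, and then measure flux. If the response disappears and adding spermidine back restores it, you have good evidence for a requirement, even though spermidine does nothing alone. If the response persists, I'd look at the drug's effects on mTORC1 and AMPK instead. Should you go on to try other metabolites, favor those changed by your drug but not by a related compound that doesn't induce autophagy. Include any that fall in cells, and check the medium for them, since a fall can sometimes mean export of an active signal.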